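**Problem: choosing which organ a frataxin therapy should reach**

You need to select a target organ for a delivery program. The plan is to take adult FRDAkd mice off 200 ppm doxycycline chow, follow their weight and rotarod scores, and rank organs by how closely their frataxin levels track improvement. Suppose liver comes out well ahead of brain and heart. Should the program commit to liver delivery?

**Why the ranking cannot decide this**

After withdrawal, these mice can regain weight and motor performance with brain frataxin at roughly a quarter of normal, little or no return in heart and muscle, and substantial return in liver. Doxycycline exposure ends over the same period. Liver frataxin, or a modest gain in critical cells elsewhere, may be enough. Alternatively, because tetracyclines inhibit mitochondrial translation, withdrawal may relieve a stress that harms only deficient mice. Continued-knockdown and drug-treated wild-type controls cannot separate these explanations, which point to different therapies.

**What to do**

1. Give knockdown and wild-type mice 200 ppm chow for nine weeks, keeping uninduced controls. Balance groups on weight and rotarod scores.
2. Move one group of each genotype to plain chow for nine weeks.
3. Keep the other induced mice on doxycycline. At week 10, give shRNA-resistant frataxin, empty vector or vehicle. This step matters most, because it changes the protein without changing drug exposure. For your question, add a liver-restricted transgene as an exploratory arm.
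4. For intravenous AAV8-frataxin, begin at 0.5–1 × 10^14 vg/kg, which causes no clear harm. Check expression and try titrating toward normal. Do not use 3 × 10^14 vg/kg, which restores brain levels but overloads the heart and kills the mice. A dose that safely normalizes brain frataxin is not established.
5. Weigh weekly and run the rotarod every four weeks.
6. Results differ between labs, so check your colony by blotting cerebellum, cortex, heart, muscle and liver when function first improves, beside continued-knockdown and wild-type samples. Repeat at the end, comparing protein and function between transgene and withdrawal groups.

**Decision**

Expect that systemic AAV8 may give no clear functional benefit. Such a failure would neither exclude an organ nor implicate doxycycline, because the vector could miss the relevant cells or cause offsetting harm. Keep brain and heart on the candidate list, and fund the liver-restricted rescue on continued doxycycline before committing to liver delivery.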